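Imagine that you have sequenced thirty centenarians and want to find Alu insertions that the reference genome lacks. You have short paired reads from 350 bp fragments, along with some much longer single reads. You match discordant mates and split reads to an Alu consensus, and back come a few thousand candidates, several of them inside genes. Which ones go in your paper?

You might just trim away calls touching known Alus. But remember that Alu evolved from 7SL RNA, whose genes still resemble it and carry a different annotation. So throw out anything within 200 bases of a 7SLRNA entry. Next, ask what supports each call. Ordinary pairs can stretch into an old Alu and fake a new one, so pair-only calls need about a fragment length of clearance. Long, uniquely anchored split reads show the junction itself and can skip that wide mask. Neither distance is settled, so check where the pileup of nearby calls fades.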